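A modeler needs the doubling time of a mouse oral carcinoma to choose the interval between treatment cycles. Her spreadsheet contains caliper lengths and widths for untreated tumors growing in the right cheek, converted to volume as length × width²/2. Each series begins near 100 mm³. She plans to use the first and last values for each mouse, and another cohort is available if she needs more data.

Under exponential growth, doubling time over an interval t is T = t ln 2 / ln(V₁/V₀). Everything therefore depends on the volume ratio.

Calipers enclose muscle along with a small tumor, and their formula ignores thickness. Approximate the reading as C = a + bV + e, where a is an offset, b is below one, and e is noise. Averaging shrinks only e, leaving the ratio (a + bV₁)/(a + bV₀).

Because a nearly tumor-free cheek can read about 100 mm³, a can dominate that denominator. The ratio collapses toward one, T comes out too long, and her cycles would be too far apart. The coefficients are too poorly established to correct the spreadsheet.

The healthy cheek, however, supplies each animal's own background. She should scan the next cohort by CT, align each head on bone, register its mirror image, and sum the excess tissue, correcting for warped voxel sizes. Both volumes must come from scans, with V₀ well above the variation between repositioned rescans. Without imaging, she should report later absolute volumes and leave this ratio uncalculated.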